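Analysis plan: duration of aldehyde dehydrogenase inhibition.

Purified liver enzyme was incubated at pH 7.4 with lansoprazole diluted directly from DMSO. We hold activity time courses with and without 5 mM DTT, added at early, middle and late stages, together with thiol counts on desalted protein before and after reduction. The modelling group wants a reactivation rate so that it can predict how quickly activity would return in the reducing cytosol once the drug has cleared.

The usual model treats inhibited enzyme as a disulfide that cellular thiols release, but that chemistry presumes acid activation. Our drug never met acid and may form a reduction-resistant adduct, probably a thioether at benzimidazole C2. Assuming release could make predicted recovery far too fast.

We will therefore establish whether a reactivation term is justified.

1. We will calculate the recovered fraction as (A_after − A_before)/(A_vehicle − A_before), where A_before is activity at the moment of DTT addition. Using the still-declining DTT-free reaction as the baseline would count quenching of free drug as recovery.
2. We will fit a reactivation rate only if activity rises and thiols return. Thiols returning alone will suggest lasting structural damage.
3. If neither returns, even after early addition, we will set chemical reactivation to zero. With constant synthesis, the activity deficit then decays as D(t) = D₀exp(−k_deg × t), where k_deg is the enzyme's turnover constant.

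Evidence for resistant adducts is narrow, so our enzyme's own data will decide between these models. Reduction under denaturing conditions will check for a buried disulfide.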